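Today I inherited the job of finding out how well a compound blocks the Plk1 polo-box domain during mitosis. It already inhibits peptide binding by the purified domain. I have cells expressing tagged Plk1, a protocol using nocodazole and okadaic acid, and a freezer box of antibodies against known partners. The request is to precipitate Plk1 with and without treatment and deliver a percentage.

What else could make a partner disappear? It could lose its docking phosphate. BubR1 tempts me because Cdk1 primes it, but Plk1 helps keep Cdk1 active. That probably explains why such partners can shed a third to over half of their signal without being displaced, even under my protocol's conditions.

My readout should therefore be PBIP1/CENP-U, primed by Plk1 itself. I will resolve its slow, phosphorylated band, subtract background, and normalise to recovered bait. Calling the treated-to-vehicle ratio F, I get apparent inhibition as 1 − F.

I also need a bait the compound cannot block. I will mutate a contact residue and confirm both resistance and phosphopeptide binding in vitro, since a binding-dead mutant would have nothing to lose. An F below 1 on that bait reveals indirect or off-target effects. The correction 1 − F(wild type)/F(resistant) is untested and assumes equal, multiplicative indirect effects in both lines.

Self-priming could still fail in wild-type cells, so I will watch the shifted band in the inputs and lower the dose if it weakens. Support for all this is thin and varies between labs. Comparing BubR1 and PBIP1 on resistant bait will tell me whether it applies here.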